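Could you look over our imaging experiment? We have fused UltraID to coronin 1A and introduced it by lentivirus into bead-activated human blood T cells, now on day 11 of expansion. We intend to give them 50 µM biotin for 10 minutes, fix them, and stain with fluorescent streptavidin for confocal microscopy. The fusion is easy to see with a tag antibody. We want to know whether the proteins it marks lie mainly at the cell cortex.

Raise the biotin to 500 µM and incubate for 16 hours at 37°C in the usual growth medium. Expanded primary T cells can show no detectable labeling after the pulse you propose, and your microscope depends on that reaction just as a blot does. Use an aqueous stock, and do not deprive the cells of biotin beforehand, since that can stress them.

Before imaging, try 50 and 500 µM for 2 and 16 hours. Include untransduced cells and GFP-UltraID cells, equally activated, and run everything with and without added biotin. Wash thoroughly before fixing or lysing. On a streptavidin blot, look for signal well above the unsupplemented sample and bands that differ from the GFP control. Take the mildest condition that passes, provided viability, CD69 and cytokine output are unchanged.

The unsupplemented coverslip matters too, because naturally biotinylated carboxylases make mitochondria stain. Proteins can also move after being marked, so use 2 hours if it is bright enough. These starting values rest on little evidence, and your pilot should have the final say.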